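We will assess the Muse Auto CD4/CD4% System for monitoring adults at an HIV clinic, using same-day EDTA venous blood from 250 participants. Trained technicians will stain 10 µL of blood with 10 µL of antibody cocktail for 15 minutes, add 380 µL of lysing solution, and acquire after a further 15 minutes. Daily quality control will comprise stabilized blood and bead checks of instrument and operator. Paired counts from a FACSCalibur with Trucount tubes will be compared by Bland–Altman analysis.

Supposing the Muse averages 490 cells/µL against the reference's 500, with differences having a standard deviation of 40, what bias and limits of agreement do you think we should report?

Diluting 10 µL of blood to 400 µL turns 500 CD4 cells/µL into about 12.5 cells/µL, with 5,000 in the tube. Total leukocytes would be roughly 150/µL, too sparse for appreciable coincidence. Antibody is normally in excess for so few cells, and 38 volumes of lysing solution over 15 minutes should clear the red cells comfortably.

The small sample could limit precision. Counting roughly 500 to 1,000 CD4 events gives 3–4.5% error, and pipetting might add 2–3%. Together these contribute roughly 20–30 cells/µL, which fits within the observed standard deviation of 40 once reference error is included.

Scatter will probably also grow with count, making pooled limits somewhat wide for low counts and narrow for high ones. The plot will show whether percentage limits are a useful addition, but this leaves the overall summary intact.

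The bias to report, Muse minus reference, is −10 cells/µL, or −2%. The 95% limits of agreement are −10 ± 1.96 × 40, or about −88 to +68 cells/µL. With 250 pairs, the 95% confidence interval for the bias is approximately −15 to −5, and each limit is uncertain by about ±9 cells/µL.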